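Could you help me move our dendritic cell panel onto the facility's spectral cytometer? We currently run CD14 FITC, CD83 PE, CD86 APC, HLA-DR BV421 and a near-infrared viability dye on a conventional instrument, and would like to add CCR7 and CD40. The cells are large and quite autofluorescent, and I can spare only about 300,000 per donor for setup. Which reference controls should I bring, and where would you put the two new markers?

I'd put CCR7 on PE, since it's usually the dimmest, move CD83 to PE-Cy7, and add CD40 on BV711 or BV785, away from the strongest autofluorescence. To keep your existing antibodies, use CCR7 PE-Cy7 instead. CD14 FITC sits in the autofluorescent region, but is adequate for confirming loss of expression.

Bring single-stained beads for all six antibodies, using the same lots as your panel, especially for tandems. Spend the cells on unstained controls for autofluorescence extraction (80,000, split between immature and mature), a viability reference (40,000), a CCR7 fluorescence-minus-one control (50,000) and a full stain (50,000). For viability, heat-kill the cells and stain half, so that positive and negative have matching autofluorescence. That leaves 80,000 for cell-based references if any bead control unmixes badly, which shows up as skewed or overly negative populations.

Treat all controls like the samples, including fixation. Stain CCR7 first for 15 to 20 minutes at 37°C, then add the rest cold, using Brilliant Stain Buffer in the mix but not on the beads. You can titrate CCR7 on spare PBMCs.

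On the day, start from the facility's standard settings, lower the scatter gains, and check that HLA-DR on mature cells is on scale before recording references.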